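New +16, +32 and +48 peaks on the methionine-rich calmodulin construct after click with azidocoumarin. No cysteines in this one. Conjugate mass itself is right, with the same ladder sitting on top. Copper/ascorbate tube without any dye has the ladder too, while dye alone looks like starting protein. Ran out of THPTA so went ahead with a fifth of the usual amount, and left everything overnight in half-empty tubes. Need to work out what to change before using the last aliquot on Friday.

This is almost certainly methionine oxidation from copper, ascorbate and air. The ladder appears without dye, there are no cysteines, and the conjugate mass is right, so the click itself works. Low THPTA is my main suspect, since excess ligand also soaks up oxidants, and a night under plenty of air kept them coming.

For Friday I need to buy or borrow THPTA, or BTTAA, and return to five equivalents over copper. I'll use 0.1 mM copper sulfate premixed with 0.5 mM ligand, 2 to 3 equivalents of dye (at least 50 µM), and 2.5 mM fresh ascorbate added last. The buffer should be degassed and free of EDTA and EGTA, with 5 mM free methionine as a scavenger and 1 mM aminoguanidine for ascorbate byproducts. I'll use a small, nearly full, capped tube, stop at 30 to 60 minutes with 5 mM EDTA, and desalt immediately, restoring calcium afterward if needed.

Before then, I can rehearse on the dye-only sample, which still looks like starting protein, or on a few microliters of the last aliquot. Intact masses at 15, 30 and 60 minutes will show the earliest point with good conversion, and coumarin fluorescence gives a quick guide if it's the fluorogenic kind. If conversion stalls, calmodulin may be binding copper, so I'll raise copper and ligand together to 0.25 and 1.25 mM instead of extending the time. If the ladder persists, I'll work under nitrogen or argon and add a little catalase.

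If no ligand turns up, I'll scale the reaction down to whatever THPTA remains, keeping the ratio, or postpone and leave the aliquot frozen. Copper-free click won't help, since the protein carries the alkyne.

The oxidized batch will do for gel and imaging tests, but not binding measurements, because calmodulin grips its targets through those methionines. DTT alone won't repair it, though MsrA plus MsrB with DTT could be a last resort.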